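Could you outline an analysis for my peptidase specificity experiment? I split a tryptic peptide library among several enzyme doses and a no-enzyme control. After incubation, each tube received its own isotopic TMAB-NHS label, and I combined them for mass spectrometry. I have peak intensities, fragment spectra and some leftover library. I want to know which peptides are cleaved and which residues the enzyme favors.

The decision that matters most is to quantify only peptides lacking Cys, Tyr and His. Contaminants in the labeling reagents can iodinate Tyr and His and cyanylate Cys. Since each tag is made separately, the fraction lost, f, can vary by channel:

Observed ratio = true ratio × (1 − f_enzyme) / (1 − f_control).

Reading every decrease as cleavage can therefore create false substrates, while losses in the control hide real ones or imitate products. Normalization cannot repair this, because only certain peptides are affected.

1. Search with TMAB on N-termini and Lys, permitting nontryptic C-termini so that products are found. Make these modifications variable: Met oxidation, Tyr and His monoiodination (+125.897 Da) and diiodination (+251.793 Da), and Cys cyanylation (+24.995 Da).
2. Accept an identification when its tag count matches its free amines, its charge suits the sequence, and most major fragments are b or y ions.
3. Exclude every peptide with Cys, Tyr or His, whether it falls, rises or stays level. This includes unmodified forms, since they lose the signal and their side products may be undetectable. Expect this to cost roughly half the library.
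4. Calculate cleavage as 1 − enzyme intensity / control intensity. At the highest dose, use at least 60% for good substrates and 20–60% for weak ones as working cutoffs. Demand a consistent dose trend, and treat rising products separately.
5. Replicate with the tags reassigned. True cleavage stays with the dose, whereas an artifact moves with the tag.
6. Label identical aliquots of your untreated leftover library with every tag, and compare ratio scatter between excluded and retained peptides. Not every batch is known to be affected, but relax the exclusion only if channels are equal and side products negligible.
7. Compare residues in the retained substrates and non-substrates. Report Cys, Tyr and His as untested, and examine them with synthetic substrates, label-free measurements or another labeling chemistry if needed.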